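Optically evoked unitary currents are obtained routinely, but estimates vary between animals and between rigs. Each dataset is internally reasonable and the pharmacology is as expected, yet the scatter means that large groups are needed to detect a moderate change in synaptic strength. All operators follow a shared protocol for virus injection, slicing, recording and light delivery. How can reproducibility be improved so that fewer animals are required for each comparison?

First standardise the effective stimulus, since identical settings rarely deliver identical irradiance or opsin activation.

1. Measure power, spot size and pulse duration at each rig's sample plane weekly.
2. Find each input's threshold and stimulate where success amplitude, failures and latency first plateau, using a small spot, away from terminals where possible, to avoid recruiting extra axons or distorting release. Brief, near-threshold flashes on terminals can give miniature-sized successes. This may not hold at every synapse, so check whether yours grow with power.
3. Use one virus lot and a fixed expression interval, and verify injection placement.
4. Match measured bath temperature and series resistance limits, and analyse blind with one script.
5. Interleave groups across rigs and operators, using within-animal controls where possible, often the biggest saving.

Before changing group sizes, split slices from a few animals between rigs and fit a mixed model. If cell variance dominates, record more cells per animal. If animal variance dominates, prioritise paired designs.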